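The value of a juice on offer and the value of the juice a monkey picks tend to rise together. When software groups brain cells by what they respond to, such related signals probably blur into one group, helping to explain why it finds too few. Whatever a method cannot tell apart, it is liable to count once.

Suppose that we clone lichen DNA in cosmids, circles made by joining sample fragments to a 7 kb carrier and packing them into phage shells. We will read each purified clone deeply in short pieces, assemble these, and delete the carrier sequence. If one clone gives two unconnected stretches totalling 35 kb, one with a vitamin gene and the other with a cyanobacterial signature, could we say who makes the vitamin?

That attribution counts one container as one piece of DNA, and pieces that join unseen will be undercounted. The clone resembles the software's group, and its fragments the separate signals, although here the joining would be physical. We could award the cyanobacterium a gene belonging to a neighbour.

In fosmids, close relatives of cosmids, one circle can contain two unrelated fragments separated by two whole carriers. Short reads make the identical carriers look like one, and deleting that sequence removes the clue. It is reasonable to suspect the same here. Nor does the normal length help: with two carriers the circle would measure 49 kb, and the shells accept roughly 38 to 52 kb.

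Before naming an owner, sequence the circle with reads long enough to cross each carrier into unique DNA on both sides, and leave the carrier in the assembly. Confirm with an enzyme that cuts once per carrier and nowhere else, which should give two pieces from a double construct. If carrier separates the stretches, identify the source of each independently.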